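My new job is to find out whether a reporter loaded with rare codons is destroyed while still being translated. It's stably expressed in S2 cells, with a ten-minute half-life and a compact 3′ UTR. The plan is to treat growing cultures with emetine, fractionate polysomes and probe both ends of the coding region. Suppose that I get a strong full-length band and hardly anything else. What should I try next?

Ribosome runoff would be most people's first suspect, but emetine arrests elongation irreversibly, so I can leave that aside.

More to the point, I'd be sampling a process with its input still open. If each molecule that leaves the starting pool is replaced, that pool stays large beside the few molecules caught in transit. Loading more scales up both. In my cultures the input is transcription, and the molecules in transit are the fragments. A nearly bare lane beneath the main band could therefore persuade me, wrongly, that these messages leave ribosomes before being degraded.

So the next move is to give up some signal: block transcription for one half-life, letting the existing messages run into decay, and only then arrest the ribosomes. I'll give actinomycin D at 5 µg/mL for ten minutes, followed by emetine at 100 µg/mL for ten more with both drugs present. I mustn't stretch the wait, since one half-life leaves half the intact RNA and four leave only about 6%. I'll include a five-minute gap and an emetine-only flask, and choose the condition where shortened species, seen only by the 3′ probe, show most clearly against the full-length band in polysome fractions.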